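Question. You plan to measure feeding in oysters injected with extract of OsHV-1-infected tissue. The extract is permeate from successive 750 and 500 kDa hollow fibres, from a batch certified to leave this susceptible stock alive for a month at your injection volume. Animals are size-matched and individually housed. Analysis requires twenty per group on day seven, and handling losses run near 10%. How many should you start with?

Model answer. Shared tanks would normally raise doubts about independence, but these animals are housed singly.

The calculation depends on a depleted material having lost its lethality, which is unsafe wherever a small residue can deliver the whole effect. With 750 kDa fibres alone, about 5% of this herpesvirus can get through, regardless of size predictions, and kill about as many oysters as the feed, probably because mortality stays at its ceiling.

That requires a lethal dose to survive processing. This extract has also crossed 500 kDa, the largest cutoff known to give nonlethal permeate, and the batch has been judged by survival in the same stock at the same volume. Allow only for ordinary losses: 20 divided by 0.9 rounds up to 23, so start with at least 23 per group.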